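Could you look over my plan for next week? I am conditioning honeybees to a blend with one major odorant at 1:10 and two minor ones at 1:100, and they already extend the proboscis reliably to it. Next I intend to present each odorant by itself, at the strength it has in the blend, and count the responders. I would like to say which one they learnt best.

Those counts could wrongly suggest that all three were learnt equally, because a strong odour can trigger extension even from a weak memory. Simply matching the test concentrations leaves that ceiling in place.

Also test every odorant at 1:1000, tenfold below your weakest training level, and present these first. Look for the component that still draws about as many responses as the blend. Check in separate bees that each odorant is learnable and discriminable at 1:1000. Support for that exact level is limited, so pilot it and go lower if everything still matches the blend.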